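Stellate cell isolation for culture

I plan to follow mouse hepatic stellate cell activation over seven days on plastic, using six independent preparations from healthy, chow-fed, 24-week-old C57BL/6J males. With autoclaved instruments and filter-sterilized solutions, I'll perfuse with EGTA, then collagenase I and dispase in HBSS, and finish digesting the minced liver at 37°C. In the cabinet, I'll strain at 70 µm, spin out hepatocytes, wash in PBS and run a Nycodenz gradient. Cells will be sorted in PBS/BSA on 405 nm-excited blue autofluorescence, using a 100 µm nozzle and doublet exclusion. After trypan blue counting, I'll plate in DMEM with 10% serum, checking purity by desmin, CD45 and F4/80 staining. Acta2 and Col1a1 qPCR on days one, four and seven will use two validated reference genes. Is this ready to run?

Both the gradient and the sort depend on stellate cells being rich in retinoid droplets, which make them buoyant and autofluorescent. That can fail in very young mice with small stores, or in injured livers where activated cells have lost them. C57BL/6J mice can give modest yields, but healthy, chow-fed animals at 24 weeks should have well-loaded cells and little fatty hepatocyte material to float alongside them. Excitation at 405 nm is off the retinoid peak, yet it is adequate for cells with such stores.

The digestion omits pronase, which is often used to destroy hepatocytes, so more of them may survive into the suspension. Your hepatocyte spin, gradient and sort provide three successive opportunities to remove them. Collagenase needs calcium after the EGTA step, and standard calcium-containing HBSS supplies it. Dispase can clip surface proteins, but you are sorting on an intracellular signal, so that should not affect selection.

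Kupffer cells are another possible contaminant because they autofluoresce and can stick to stellate cells. Doublet exclusion reduces that risk, and CD45 and F4/80 staining will show what remains. Desmin is a suitable positive marker in mouse, and the 100 µm nozzle is appropriately gentle. Retinoid loss during culture does not undermine selection, since sorting happens beforehand.

For the time course, plastic and 10% serum should drive clear activation within seven days. Day one represents early culture rather than untouched quiescence, but it is a reasonable baseline for following the rise in Acta2 and Col1a1. Housekeeping expression can drift as the cells become myofibroblasts, which your two validated reference genes address.

I would run this as planned. I am fairly confident that these mice suit the isolation method, and the risk of contamination or selection producing a misleading activation curve looks low.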